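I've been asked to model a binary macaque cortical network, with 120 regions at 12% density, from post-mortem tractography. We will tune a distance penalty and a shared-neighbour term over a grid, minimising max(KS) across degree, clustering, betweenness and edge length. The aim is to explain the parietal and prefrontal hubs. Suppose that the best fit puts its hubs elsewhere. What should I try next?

I would be tuning on pooled distributions while hoping to get particular places right. A summary that discards location notices a misplaced part only if the overall statistics shift, so optimising it harder may never repair the error that I care about.

Here the neglected parts could be the long tracts between lobes. If so, a finer grid would just polish local wiring, and I'd mistake a falling score for progress.

In human connectomes, swapping short edges for others of similar length worsens max(KS) more than swapping long ones, probably because short edges close many triangles. Yet the long swaps displace hubs more. For macaques that is only a suspicion, so calibration comes next. I'll progressively replace real edges with absent ones of similar length, moving each once, in shortest-first, longest-first and random order. Over about 30 runs, I'll average all four KS components and the nodal degree correlation.

Then I'll test long-range accuracy directly. Within 10 mm distance windows, narrowed if this smaller brain requires it, I'll compare how often the rule's most probable edges exist with the window's connection density. If it performs at chance in the long windows, I'll change the wiring rule.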